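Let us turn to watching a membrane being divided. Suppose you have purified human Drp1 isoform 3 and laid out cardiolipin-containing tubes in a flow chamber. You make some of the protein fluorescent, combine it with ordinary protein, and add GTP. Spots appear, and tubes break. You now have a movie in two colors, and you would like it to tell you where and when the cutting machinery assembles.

The protein channel shows only labeled molecules, whereas the breaks can be the work of any molecule in the chamber. Cutting therefore cannot tell you whether the protein you see is functional. You must ask the probe to perform on its own.

Begin by choosing candidates. You might trust a small dye, but an hour at room temperature with tenfold excess Alexa 488 maleimide leaves Drp1 with virtually no lipid-stimulated GTPase activity. BODIPY-FL iodoacetamide can spare that activity, though it may aggregate the protein, and severing with it remains undemonstrated. Monomeric EGFP does harm at either end, and rescue of knockout cells is no guarantee, since adaptors may help there. Whatever you make, check that it is soluble and unaggregated.

Now come the two tests that matter most. Put 1 µM probe, and separately wild type, in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂ with 1 mM GTP at 37 °C. Run each with and without 100 µM lipid, supplied as 100 nm liposomes of 25:75 cardiolipin:DOPC, and read phosphate release with malachite green. Divide the rate with liposomes by the rate without. If you get about one, reject the probe. Look at absolute rates too, because halving both leaves the ratio unchanged. Then give the probe ten minutes alone on tubes, wash, and see that it has bound.

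Only now do you mix. One recipe that works is 0.5 µM C-terminal fusion with 0.5 µM unlabeled Drp1, in that buffer with 1 mM GTP at 25 °C, on 25 mol% cardiolipin tubes. Use the lipid channel to compare the fraction cut with unlabeled protein alone, radius for radius, and reduce the probe's share if needed. Remember that without adaptors you need about 20 mol% cardiolipin, and that cutting fades above a 200 nm radius and ends above 250 nm.

Laboratories disagree about these probes, including which end tolerates GFP better, so run both tests at your own bench.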